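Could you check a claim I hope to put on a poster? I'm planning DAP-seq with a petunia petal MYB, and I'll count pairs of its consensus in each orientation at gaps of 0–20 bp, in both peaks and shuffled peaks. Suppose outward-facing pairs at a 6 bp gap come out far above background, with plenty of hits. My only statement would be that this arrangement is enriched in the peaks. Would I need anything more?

Your counts would be enough. Consensus counting can fail when two plant MYB copies face outward just 0–1 bp apart, because one half-site can prefer different bases, as it does for AtMYB2 in vitro. That would matter if you called a tight arrangement absent or named yours the commonest. You are claiming only that one arrangement is enriched, and overlooked sites of another kind cannot undo that. Divide the real count at 6 bp by the shuffled count, show both numbers with the ratio, and make the statement as planned.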